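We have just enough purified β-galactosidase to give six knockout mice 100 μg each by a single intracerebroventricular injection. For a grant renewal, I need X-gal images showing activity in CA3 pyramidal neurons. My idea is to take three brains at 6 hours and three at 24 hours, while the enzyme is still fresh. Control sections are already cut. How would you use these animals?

Move four mice to 48 hours and the remaining two to 72 to 96 hours. Both of your proposed times fall when staining is mostly around vessels, so you could spend all your enzyme and see an empty CA3 despite good delivery. Hippocampal neurons need around two days to become positive. Freshness is a small concern, since the enzyme's half-life is about nine days, at least in fibroblasts. The later pair is insurance, because the onset is not precisely established. If the first brains show only vessels, reserve judgment until you have stained that pair.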